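Offered two maze arms, a mouse usually favours the one it has not visited. Flash light through a brain implant just before and during that choice, and the preference can disappear even in controls with no light-sensitive protein, possibly because they are distracted. A deliberately induced memory failure then looks no worse than the control.

In yeast, the misleading comparator is a molecule. L-serine can help non-dividing cells survive, and its nutritionally useless mirror image is supposed to show what happens without that help. At high doses it helps too, for unexplained reasons. In each field, a stand-in for doing nothing produces part of the expected result.

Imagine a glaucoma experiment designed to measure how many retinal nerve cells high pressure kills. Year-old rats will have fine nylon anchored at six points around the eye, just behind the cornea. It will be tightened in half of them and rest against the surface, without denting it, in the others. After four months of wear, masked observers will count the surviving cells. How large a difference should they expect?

This control also stays exposed to the equipment that produces the effect, and whatever that equipment does unaided will be missing from the difference. The resting thread is the counterpart of the flashing light, although only knowledge of rat eyes tells us how it acts. It appears to tighten, even on a full-grown eye, often doubling an initially normal pressure within three to five weeks. Those controls lose nerve cells too, so expect a misleadingly small difference, perhaps none.

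A fairer comparison starts with a control loop tied so slackly that gaps remain visible beneath it. Since even this occasionally raises pressure, every animal needs a weekly measurement, awake and at a set hour. The investigators should agree at the outset to retain only controls meeting a stated standard, such as four readings in five below 20 mmHg, and disclose how many fail.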